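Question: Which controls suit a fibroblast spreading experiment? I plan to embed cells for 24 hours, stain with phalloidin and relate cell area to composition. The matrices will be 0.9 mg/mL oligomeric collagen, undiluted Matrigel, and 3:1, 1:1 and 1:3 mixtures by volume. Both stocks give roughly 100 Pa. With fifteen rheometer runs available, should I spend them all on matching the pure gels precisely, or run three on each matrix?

Best answer: Your first option infers the middle of a series from its ends. That works for properties that average on mixing, and gel stiffness seldom does. Take away half of a network's material and you usually lose well over half of its rigidity, which a second, equally depleted network may not replace.

Halving collagen alone lowers G′ roughly four- to eightfold, and your 1:1 mixture halves the Matrigel too. If fibroblasts stayed round there, you might blame laminin when they merely had less to pull against. No amount of precision on the pure gels would reveal this.

Run three on each. Although the stocks match, expect stiffness to survive only to about 25% Matrigel, and to sink below both pure values at 50% and 75%. The probable reason is that thinning and disconnection of the fibrils cost more than Matrigel adds, though the depth of the drop may vary with your materials.

Use one Matrigel lot, polymerise on the plate for 30 minutes at 37 °C, and read G′ at 1 Hz and 1% strain. Wherever a blend proves softer, report cell area as a response to ligands, stiffness and connectivity changing together.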